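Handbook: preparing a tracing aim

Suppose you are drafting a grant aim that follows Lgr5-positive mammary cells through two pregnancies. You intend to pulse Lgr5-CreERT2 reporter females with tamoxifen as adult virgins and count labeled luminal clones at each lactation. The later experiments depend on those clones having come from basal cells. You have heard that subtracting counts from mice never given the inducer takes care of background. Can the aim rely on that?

Subtraction is a reasonable starting correction, but it may not be enough to support the aim alone. Ignoring background can produce a false claim of bipotency: K14-rtTA/TetO-Cre mice have small labeled luminal clones at lactation without ever receiving doxycycline, although induced virgins show only basal labeling. Stray K14 promoter activity during pregnancy is the leading suspect. Your Lgr5 line may behave differently, so write these steps into the aim.

1. Breed several never-induced females with every transgene for each collection, such as day 1 of the first and second lactations. Use the same colony as the traced mice. Leak varies by driver, and a clean first pregnancy does not vouch for a second.

2. Examine induced virgins shortly after the pulse. Any luminal cells marked then can found clones without a basal contribution.

3. Count luminal clones per amount of epithelium in every mother. This keeps differences in sampled tissue from looking like differences in fate.

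4. Record whether each clone has labeled basal neighbors. Their absence favors recombination within the luminal lineage.

5. At each parity, subtract the never-induced mean from the induced mean as a provisional estimate of the excess. Calculate its uncertainty across mice, since clones from one animal are not independent replicates.

6. Include independent tracing. One practical option is to label nearly all luminal cells and look for dilution by unlabeled cells, with its own undosed controls. Expect a stable fraction in normal glands. A fall would not by itself identify the incoming cells as basal.

7. Fix the interpretation in advance, so that a few striking clones do not decide it. Comparable rates suggest leak, and missing controls leave the origin open. Basal origin requires a clear excess, no luminal labeling at the pulse, and independent confirmation.

Request never-induced cohorts for both pregnancies, and make the later experiments conditional on those three requirements.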